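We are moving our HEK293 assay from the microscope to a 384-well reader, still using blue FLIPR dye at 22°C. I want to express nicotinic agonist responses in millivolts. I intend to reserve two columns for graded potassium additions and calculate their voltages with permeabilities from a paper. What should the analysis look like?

Those permeabilities are risky. In some HEK cultures they seem to undervalue potassium's contribution, and Goldman-Hodgkin-Katz estimates run a third to a half low, whereas Nernst gets within about 10%.

Using wells above 10 mM, fit ln(F/F0) = a + |z| ln[K⁺], where F/F0 is background-corrected signal over baseline. Provided potassium dominates, ΔV = (25.4 mV/|z|) × ln(F/F0).

Look for |z| near 0.7. Values from 1 upward warn of possible underestimates, and values well below 0.6 of overestimates reaching twofold or beyond. That benchmark comes from microscopy and might shift on your reader, so check your first calibration, and later outliers, by patch clamp.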